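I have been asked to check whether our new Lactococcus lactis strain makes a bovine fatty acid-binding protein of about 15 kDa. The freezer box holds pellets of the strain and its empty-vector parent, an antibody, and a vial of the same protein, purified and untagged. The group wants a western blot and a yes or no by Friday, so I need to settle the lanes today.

Where should a correct band sit? Lysate can slow a small protein, so demanding alignment with the pure standard could make me reject a good strain. My reference needs the same surroundings as my sample.

On the first gel I'll run pure protein, parent lysate spiked with pure protein before adding sample buffer, test lysate and plain parent lysate, matching cell equivalents. I'll say yes if the test band aligns with the spike and is absent from the plain parent. Evidence for slowing is narrow, but my first two lanes will show whether it happens here.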